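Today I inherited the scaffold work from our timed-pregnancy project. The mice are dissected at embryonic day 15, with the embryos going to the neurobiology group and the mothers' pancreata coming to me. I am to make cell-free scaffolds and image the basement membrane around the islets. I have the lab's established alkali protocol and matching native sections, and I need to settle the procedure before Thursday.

My first question is how old the tissue is. Embryonic or newborn pancreas can cave in during cell removal, which is why it gets a short EDC crosslink beforehand. However, my organs come from the mothers, so the matrix is adult whatever the stage of the litter. I have no reason to add crosslinking, which could retain unwanted cell proteins. On Thursday I will follow our established protocol, confirm that nuclei and cytoplasm are gone, and compare laminin around the islet spaces with the native sections as usual.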